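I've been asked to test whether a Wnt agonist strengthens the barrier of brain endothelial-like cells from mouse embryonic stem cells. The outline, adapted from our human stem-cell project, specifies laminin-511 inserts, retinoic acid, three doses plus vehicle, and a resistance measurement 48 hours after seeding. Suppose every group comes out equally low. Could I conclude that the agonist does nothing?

I would have one snapshot, taken when different cells happen to be ready. Early in any gradual process, samples headed for very different endings can look equally inert. Enzymes that burst bacteria show this: an impaired variant can sit through a short assay doing nothing visible, then clear the suspension later.

My cultures would be in that waiting period. Even healthy ones manage only about 140 Ω·cm² on day 3. I could say that the agonist had no effect by 48 hours, but I might miss a real improvement in the finished barrier.

These cells take about a week to reach 350–400 Ω·cm², so I'll rewrite the outline. I'll coat with 80 µg/mL collagen IV and 20 µg/mL fibronectin, since laminin-511 supports less than half as much resistance. I'll feed daily with 10 µM retinoic acid and the agonist or vehicle, record resistance each day, and compare groups once they have flattened out, around days 5–10.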